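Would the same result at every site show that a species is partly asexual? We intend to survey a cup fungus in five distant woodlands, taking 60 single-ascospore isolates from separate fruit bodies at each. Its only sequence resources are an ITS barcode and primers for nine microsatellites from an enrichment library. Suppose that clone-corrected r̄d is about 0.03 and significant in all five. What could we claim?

Best answer: All five replicates would share one set of markers, whose relationship to each other is unknown. Replication guards against accidents of sampling, but it faithfully reproduces anything built into the instrument, including two channels that record the same signal.

If two of your primer pairs amplify overlapping DNA, their alleles will be passed on together in every woodland. Nine equally variable markers form 36 pairs, so a single wholly redundant pair would contribute nearly 0.03. You could mistake that steady excess for a species-wide habit of cloning.

Whether your panel has such a pair needs checking. There is precedent in the pine fungus *Lecanosticta acicola*, whose ten published markers include MD11 within MD1, and MD6 overlapping MD10.

With no genome to consult, clone-correct provisionally and run `pair.ia` for each woodland. Look for the same pair standing out everywhere, and tabulate its allele sizes, since a fixed offset suggests that one repeat is being measured twice. Keep one member, redo the genotypes and clone correction, and retest, then try the other member. Report this as a sensitivity analysis, because it doesn't prove linkage. If significance appears only with both members included, you have no good evidence of asexual reproduction from this test.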